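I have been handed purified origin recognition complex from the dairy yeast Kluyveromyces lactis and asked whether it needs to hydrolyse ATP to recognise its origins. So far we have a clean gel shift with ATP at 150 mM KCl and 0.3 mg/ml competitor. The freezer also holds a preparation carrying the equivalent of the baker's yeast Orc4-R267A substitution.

Most people would simply compare mutant with wild type. But the baker's yeast mutant, though normal in mild footprinting, loses ATP's roughly sevenfold stimulation in shifts this stringent, so I could mistake damaged binding for a hydrolysis requirement. I will base my answer on wild type with ATPγS versus ATP. I cannot assume this species behaves identically, so both proteins get ATP, ATPγS and apyrase-treated nucleotide-free lanes, scored below saturation as shifted/(shifted + free). If ATPγS supports wild-type binding while the mutant fails, lost hydrolysis does not explain that failure.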